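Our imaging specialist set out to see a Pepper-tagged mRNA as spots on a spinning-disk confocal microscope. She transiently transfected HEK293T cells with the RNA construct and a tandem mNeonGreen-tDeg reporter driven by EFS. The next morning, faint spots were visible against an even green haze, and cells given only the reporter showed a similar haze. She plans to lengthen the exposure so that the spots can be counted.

Images like these arise when reporter is apparently made faster than it is degraded, so unbound protein fills the cell. Even EFS can do this, and longer exposure brightens haze along with spots. She should reclone under UbC and the weaker miniCMV, then image each with and without comparable amounts of tagged RNA at identical settings. She should keep whichever gives the clearest spots and nearly dark controls, remembering that too little reporter limits signal. UbC is the sensible first try, but that preference rests on limited cytometry evidence and needs confirming on her microscope.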